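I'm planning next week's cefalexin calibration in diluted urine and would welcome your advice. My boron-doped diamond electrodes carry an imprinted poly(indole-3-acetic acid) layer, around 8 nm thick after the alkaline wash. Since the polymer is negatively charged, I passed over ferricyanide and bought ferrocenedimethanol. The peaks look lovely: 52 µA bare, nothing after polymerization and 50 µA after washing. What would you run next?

Switch to 10 mM ferricyanide in pH 7.4 phosphate buffer before calibrating. The suppression you wanted to avoid is what this measurement needs. At 50 out of 52 µA, ferrocenedimethanol hardly notices the washed layer and will probably miss cefalexin binding, however thoroughly it was blocked earlier.

Check that washing restores only part of the bare ferricyanide peak, and call that I₀. Incubate in a standard, read I and compare (I₀ − I)/I₀ with a non-imprinted electrode. The evidence for this choice is limited, so confirm a clear margin before using urine.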